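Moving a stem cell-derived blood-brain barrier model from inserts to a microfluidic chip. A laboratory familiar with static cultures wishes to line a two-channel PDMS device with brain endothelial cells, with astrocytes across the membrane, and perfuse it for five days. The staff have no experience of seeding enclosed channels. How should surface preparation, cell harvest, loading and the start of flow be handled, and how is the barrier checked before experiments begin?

Keep the differentiation that works on inserts, seed very densely, and let the cells attach before starting flow. Practise loading with dye first, since bubbles ruin many early attempts.

Sterilise the device, plasma treat it, and immediately fill both channels with collagen IV (400 µg/mL) and fibronectin (100 µg/mL). Incubate overnight at 37 °C, equilibrating medium and tubing alongside, then rinse without drying.

Load astrocytes at about 1 million/mL and let them settle onto the membrane. Harvest endothelial cells with Accutase, strain through 40 µm mesh, and resuspend at about 20 million/mL with 10 µM Y-27632, which helps both fresh and thawed cells attach and spread. That delivers 400,000 cells/cm² in a 200 µm high channel, so adjust for height. Load smoothly, inspect immediately, and leave for four hours, inverted if seeding the membrane's underside. Flush gently, and reseed in the opposite orientation to line the whole channel.

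At about 24 hours, remove Y-27632, join connectors droplet to droplet downstream of a bubble trap, and ramp from about 30 to 60 µL/hour. Feed the astrocytes at minimal flow, keeping outlets level.

After 48 hours, confirm complete coverage and measure Lucifer yellow permeability against a cell-free chip and your inserts, aiming for around 10⁻⁶ cm/s or lower. Chip TEER is less dependable. Stain a spare for ZO-1 and claudin-5, and repeat the tracer on day five.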